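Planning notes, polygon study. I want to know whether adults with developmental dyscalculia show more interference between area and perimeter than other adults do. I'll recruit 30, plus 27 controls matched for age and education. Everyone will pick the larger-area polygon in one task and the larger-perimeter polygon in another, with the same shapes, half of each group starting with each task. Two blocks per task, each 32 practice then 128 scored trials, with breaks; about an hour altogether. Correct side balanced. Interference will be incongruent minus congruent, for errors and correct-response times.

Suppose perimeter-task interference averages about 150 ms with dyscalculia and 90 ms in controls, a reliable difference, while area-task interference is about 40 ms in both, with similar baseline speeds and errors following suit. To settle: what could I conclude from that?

Interference is a within-person difference between congruent and incongruent trials, so it measures how much the irrelevant dimension intrudes on the judgement. Practice or fatigue that shifts both trial types equally largely subtracts out. A lingering habit of attending to area would not subtract out, and could inflate perimeter interference in people who do that task second.

Could that create the 60 ms gap? Both groups have essentially the same mix of orders, with 27 controls splitting 14 and 13, so shared carryover affects them alike. It would have to be specific to dyscalculia, amount to roughly 120 ms extra in the half doing perimeter second, and persist through practice and 256 scored trials, while leaving no matching trace in those who switch to area. That is implausible, and order does not threaten the comparison.

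Similar baseline speeds mean that general slowing does not explain the larger effect, and errors pointing the same way argue against a speed-accuracy trade-off.

I could conclude that adults with dyscalculia show more interference from area when judging perimeter, by about 60 ms, with no evident difference in interference from perimeter when judging area. Area is the more intrusive dimension in both groups, and the imbalance is larger in dyscalculia. I'll report the group by task by congruency interaction with its confidence interval to support that asymmetry, and describe the result as greater difficulty ignoring area during perimeter judgements.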